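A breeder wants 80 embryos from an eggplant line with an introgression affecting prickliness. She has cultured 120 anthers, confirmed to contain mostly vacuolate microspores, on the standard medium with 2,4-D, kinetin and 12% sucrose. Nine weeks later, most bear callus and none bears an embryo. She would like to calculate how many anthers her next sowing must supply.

An embryo requires a microspore at a responsive stage and conditions that steer it into organised development. Staging supplies only the first. The induction medium can still send growth towards callus, depending on genotype.

Expected embryos therefore equal N × y, where N is anthers plated and y is normal embryos per anther for that genotype on that medium. Rearranging gives N = 80/y. With y near zero, no practical N suffices, so she must first try to change y.

Lines that only callus on 2,4-D and kinetin can form direct embryos within a month on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Support comes from just one family, so she should compare both media using three replicates of 15 anthers each. After eight dark days at 35 °C, the plates move to 25 °C with 16 hours of diffuse light daily.

She should count embryos separately from callus. If the new y were 0.4, she would need 200 anthers.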